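Breeders rank winter cereals for hardiness by freezing leaves and measuring their fluorescence. I read that freshly cold-hardened leaves predict survival poorly, while undamaged late-winter leaves do better in the same assay. Possibly their membranes need to have lived through natural frosts.

I also read about yeast given azide, which slows particles inside the cell. A sugar-free wash beforehand blunts the slowing at an unchanged dose. Unwashed cells probably acidify more, but the protection is unexplained. In each case, the specimen's past shows through a fixed test.

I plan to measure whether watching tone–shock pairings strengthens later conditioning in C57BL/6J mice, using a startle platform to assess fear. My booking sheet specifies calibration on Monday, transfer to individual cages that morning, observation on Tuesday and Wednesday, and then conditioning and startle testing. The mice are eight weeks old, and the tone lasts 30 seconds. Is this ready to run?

One line changes how the subjects live shortly before I measure them. Whatever state that produces may still be present at testing, and no calibration will remove it. Monday's transfer is my wash or my weather, and startle is my readout.

Unlike the breeder, I have no conditioning period to wait for. I have an existing state to preserve. Observers of this strain isolated from 24 hours before watching acquire fear more weakly, cause unknown. That is known for freezing, so I only suspect it for startle, but I could end up blaming an insensitive platform.

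I'll delete the transfer, keep familiar groups together before and between sessions, and limit the solitary wait before conditioning to about 15 minutes. Before ever using individual cages, I'll compare both housings on the platform, each with tone-only controls.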